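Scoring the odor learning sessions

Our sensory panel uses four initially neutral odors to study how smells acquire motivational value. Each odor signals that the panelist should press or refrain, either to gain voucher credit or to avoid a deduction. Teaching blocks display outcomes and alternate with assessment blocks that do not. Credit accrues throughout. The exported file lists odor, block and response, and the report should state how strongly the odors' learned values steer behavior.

1. Record the prediction that assessment blocks will show greater Pavlovian bias. Hiding outcomes can itself add around 40%, so these blocks are no neutral test of learning. The figure is provisional and is not established for odors.
2. Tabulate the four condition accuracies by panelist and block. Pressing tends to decline mainly for deduction cues, which a stable or improved overall score conceals.
3. Calculate (press-to-gain − press-to-avoid) + (refrain-to-avoid − refrain-to-gain) for each block type. Fewer presses to deduction odors enlarge both brackets, and pooling would credit that change to the odors alone.
4. Fit a mixed model crossing action, valence, block type and centered block number, because assessment follows teaching and bias may drift. Where estimable, let the change in bias vary by panelist to avoid overstating precision.
5. Verify any increase against adjacent blocks and with trial-level logistic regression, since learning curves and percentage ceilings can mislead.
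6. List both lowered perceived control and increased caution as possible causes. Separating them takes control ratings and further modeling.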